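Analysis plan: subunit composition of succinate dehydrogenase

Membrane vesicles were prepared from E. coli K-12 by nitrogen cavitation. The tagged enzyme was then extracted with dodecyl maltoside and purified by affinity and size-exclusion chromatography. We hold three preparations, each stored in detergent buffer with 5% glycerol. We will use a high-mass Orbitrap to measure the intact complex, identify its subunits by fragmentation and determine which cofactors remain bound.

Samples will follow the standard preparation for detergent-based native MS, including removal of glycerol. Each will be exchanged into ammonium acetate containing detergent at about twice its critical micelle concentration, with no supercharger added.

Retaining 5% glycerol is useful when complexes must be ejected directly from cell-derived vesicles. In that setting, mild supercharging helps disperse the roughly 30–50 lipids per protein, while membrane stabilization helps an aggregation-prone sample keep spraying. Our enzyme has already been extracted into micelles. The sprayed sample therefore contains no bilayer to disrupt and no vesicles to stabilize, and residual glycerol could broaden peaks.

We will increase source activation only as far as needed to shed detergent, keeping collision-cell energy low for survey spectra. Resolved charge states will be isolated and identified by combined electron-capture and collisional fragmentation. Subunits will be ejected in separate acquisitions. We will accept an assignment when product masses and charges account for the precursor, including its bound cofactors, and will report each preparation separately.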